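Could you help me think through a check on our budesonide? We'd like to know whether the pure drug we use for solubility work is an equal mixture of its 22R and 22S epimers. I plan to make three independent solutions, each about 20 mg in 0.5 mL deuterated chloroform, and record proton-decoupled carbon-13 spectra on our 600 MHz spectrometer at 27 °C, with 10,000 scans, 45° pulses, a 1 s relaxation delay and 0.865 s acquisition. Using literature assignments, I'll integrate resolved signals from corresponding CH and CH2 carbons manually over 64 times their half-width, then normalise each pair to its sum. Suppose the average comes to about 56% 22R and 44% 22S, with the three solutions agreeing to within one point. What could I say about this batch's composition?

Starting from the powder, there is little opportunity to lose either epimer. Budesonide should dissolve completely at 40 mg/mL in chloroform, and there is no extraction or crystallisation to enrich one form. Interconversion at C22 requires opening the cyclic acetal, which should be negligible in fresh, acid-free solvent at 27 °C during a run of about five hours.

The next place to lose signal is the pulse sequence. Your 1.865 s repetition time does not relax every carbon fully, and decoupling adds nuclear Overhauser enhancement. However, you are comparing the same protonated carbon in two molecules of nearly identical size and shape, so both effects should largely cancel. Turning 50:50 into 56:44 would require a 27% greater response from 22R. As a rough illustration, relaxation times of 0.8 and 1.0 s would give responses differing by only 2% with your 45° pulses, shifting the composition by half a point. Enhancement differences should also be small, and you have excluded the slowly relaxing quaternary carbons.

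At integration, signal could be credited to the wrong peak. For lines 1 Hz wide, your window spans about 0.4 ppm, so the chosen signals need that much clear space. With resolved pairs treated alike, a six-point bias in the same direction across several carbons is unlikely. Agreement among carbon pairs, which your spectra will already show, is the useful evidence here, since all three solutions would share any systematic error.

You could therefore report that the batch contains approximately 56% 22R and 44% 22S, a modest but real excess of 22R, with a rough uncertainty of one to two points and epimer identities based on the literature assignments. That is an ordinary composition for budesonide, whose epimers are diastereomers and need not form equally. Use it as the starting composition for your solubility work.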